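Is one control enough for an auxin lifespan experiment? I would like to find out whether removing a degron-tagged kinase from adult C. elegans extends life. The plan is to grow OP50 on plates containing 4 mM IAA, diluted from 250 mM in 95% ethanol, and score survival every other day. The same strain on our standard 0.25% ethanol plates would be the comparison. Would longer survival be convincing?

The customary design sets auxin against 0.25% ethanol, but here that matches neither the solvent nor necessarily the food. Your treated plates contain 95% × 4/250 = 1.52% ethanol, about six times the control. OP50 also grows less well on 4 mM ethanol-dissolved IAA than on K-NAA, the water-dissolved potassium salt of naphthaleneacetic acid. Since eating less can lengthen life, you could credit the kinase with a dietary effect. Naphthaleneacetic acid from an ethanol stock does not fully restore the lawn.

A better starting choice is 1 mM K-NAA. Stir 4 mL of a 250 mM aqueous stock into each liter of agar cooled to about 50°C, and use plain plates for comparison.

Run a small survival pilot that also includes 1 mM IAA and its 0.38% ethanol control, with untagged animals in every condition. Watch the lawns and verify kinase loss. The two auxins sometimes disagree on phenotype, and neither is always better, so don't accept an unchanged lifespan from either alone. Make 1 mM K-NAA your default and finish that pilot before committing the large cohort.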